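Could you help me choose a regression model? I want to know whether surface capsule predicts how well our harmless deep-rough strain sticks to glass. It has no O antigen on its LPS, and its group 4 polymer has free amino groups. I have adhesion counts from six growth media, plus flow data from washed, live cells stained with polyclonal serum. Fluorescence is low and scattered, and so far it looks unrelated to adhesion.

Remeasure capsule on cells fixed before washing, then fit the model. Your present values may mostly reflect how much loose polymer survived handling, and that noise could hide a real relationship.

1. Gently pellet each culture once. Take it directly into 0.5% formalin in plain PBS at 2 × 10^7 cells/mL and rock overnight at room temperature. Don't let the amino groups put you off: they probably allow the capsule to be cross-linked in place, and polyclonal serum can still bind.
2. Remove the fixative, stain with freshly titrated serum, and subtract each secondary-only mean.
3. Run live portions of several cultures alongside, with polymer-negative and preimmune controls for both preparations. The benefit is known for just one polymer, so adopt fixation only if your specific signal becomes higher and more consistent. Shorten it if the signal drops.
4. Plot adhesion against the new values from matched, independent cultures, and start with a linear model if the plot supports one.

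Don't rescale the old readings, because no general correction factor exists.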